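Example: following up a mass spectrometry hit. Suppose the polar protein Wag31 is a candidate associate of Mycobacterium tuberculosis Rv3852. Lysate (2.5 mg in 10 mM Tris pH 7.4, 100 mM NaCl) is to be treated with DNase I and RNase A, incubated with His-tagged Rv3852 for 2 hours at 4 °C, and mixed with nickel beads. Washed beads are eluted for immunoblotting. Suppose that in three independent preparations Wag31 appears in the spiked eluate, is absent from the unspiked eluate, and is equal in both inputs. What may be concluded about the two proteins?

Wag31 is equally abundant in both inputs, so unequal starting material does not explain the difference. Its absence from the unspiked eluate shows that it does not detectably stick to nickel beads by itself. Recovery therefore depends on the added bait, and three independent preparations make a handling accident unlikely. Nuclease treatment also makes tethering through DNA or RNA less likely, provided digestion was effective.

Could a third protein connect the two? It could, because 2.5 mg of lysate supplies many possible intermediaries, and complexes often survive 100 mM NaCl at 4 °C. Direct and bridged binding would give the same blot. That would matter if we were claiming physical contact or mapping a binding surface. The question raised by the mass spectrometry hit, however, is whether Wag31 associates with Rv3852, and membership of a shared complex satisfies that just as well as direct contact does. Establishing contact would be a separate experiment, using the two purified proteins.

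The conclusion is that Wag31 reproducibly associates with His-tagged Rv3852 in nuclease-treated lysate, either directly or as part of a complex. The pull-down supports the mass spectrometry hit.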